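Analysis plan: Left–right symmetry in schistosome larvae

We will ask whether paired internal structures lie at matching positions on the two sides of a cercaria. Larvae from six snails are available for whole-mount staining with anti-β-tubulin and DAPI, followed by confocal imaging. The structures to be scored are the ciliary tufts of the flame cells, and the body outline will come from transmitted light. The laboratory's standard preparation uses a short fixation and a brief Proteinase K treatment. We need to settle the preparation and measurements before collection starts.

The standard preparation suits this question. Proteinase K causes trouble when the readout is neural, because it impairs synapsin staining and often abolishes tubulin labeling of nerves. Here only flame cell tufts are scored. They stay bright after digestion, and losing the neural label makes them easier to pick out. We will therefore digest as usual.

1. We will mix each suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water and fix for 20–25 minutes.
2. Larvae will be rinsed in PBSTx, which is PBS containing 0.3% Triton X-100, and recovered by settling.
3. Digestion will last 5 minutes in PBSTx containing 2 µg/mL Proteinase K and 0.5% SDS. A 10-minute post-fixation in 4% formaldehyde will follow.
4. After rinsing, we will block for about 2 hours in PBSTx supplemented with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
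5. Anti-β-tubulin will be applied overnight at 4 °C. After more than 2 hours of washing, fluorescent secondary will be applied at 1:500 for another night at 4 °C. An aliquot without primary will reveal background.
6. Washed, counterstained larvae will be imaged through their full depth. Torn or folded animals will be excluded before scoring.
7. Each body tuft's position will be its distance from the anterior tip divided by body length. We will calculate the absolute difference within each pair, average these within each larva, and summarize by snail, since larvae from one snail are not independent.

A second observer will repeat a subset of the measurements so that small asymmetries can be judged against scoring error. Preparations will pass quality control when the tufts are distinct from background. Unlabeled nerves are expected and will be no reason to reject a slide, and we will draw no conclusions about neural anatomy.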